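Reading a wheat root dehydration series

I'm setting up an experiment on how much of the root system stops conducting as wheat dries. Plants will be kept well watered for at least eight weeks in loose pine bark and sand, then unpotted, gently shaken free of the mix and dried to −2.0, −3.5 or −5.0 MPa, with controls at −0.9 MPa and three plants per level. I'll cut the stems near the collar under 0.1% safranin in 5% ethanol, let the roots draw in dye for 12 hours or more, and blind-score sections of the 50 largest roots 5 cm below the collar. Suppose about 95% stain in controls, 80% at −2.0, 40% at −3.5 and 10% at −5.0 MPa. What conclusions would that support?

The 95% staining in controls is the key figure. Unpotting could break roots and admit air, but controls were shaken from the same loose mix, so handling disables at most about 5% of roots. Because all plants were unpotted before drying, the drier groups suffered no extra damage from it.

The results therefore support a progressive loss of conducting roots with dehydration. Relative to controls, about 16% stop conducting by −2.0 MPa, 58% by −3.5 and 89% by −5.0. Half are lost near −3.2 MPa, a rough estimate with three plants per level. These figures describe the proportion of large roots still conducting 5 cm below the collar.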